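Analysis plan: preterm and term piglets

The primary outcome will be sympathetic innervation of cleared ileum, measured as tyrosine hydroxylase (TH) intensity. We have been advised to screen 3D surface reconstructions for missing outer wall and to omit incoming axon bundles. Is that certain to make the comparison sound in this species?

No, the procedure is workable in neonatal mouse small intestine but untested in piglets. In mouse ileum, outwardly intact pieces can lack outer wall and myenteric plexus, and incoming bundles fluoresce strongly, according to images rather than measurements of bias.

We will therefore review every sample's 3D autofluorescence surface and trace suspected gaps through orthogonal slices, rejecting areas where the muscle coat is interrupted. The outcome will be TH intensity per volume of wall containing both complete plexuses, after removal of incoming bundles, mucosa and contents.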